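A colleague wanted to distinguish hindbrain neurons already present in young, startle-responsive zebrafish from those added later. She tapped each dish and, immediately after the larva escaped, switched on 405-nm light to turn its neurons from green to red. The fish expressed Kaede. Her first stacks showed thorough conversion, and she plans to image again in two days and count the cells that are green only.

Illuminating straight after an escape would be a concern with CaMPARI2, which captures brief activity best with pulses starting about 500-750 ms after the stimulus. Even that timing needs a local pilot, as results vary among labs. These fish, however, carry Kaede, whose conversion does not depend on calcium. Waiting would gain her nothing, and her procedure is sound. She should reimage as planned, scoring red cells as present at conversion and green-only cells as having begun expression since then.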